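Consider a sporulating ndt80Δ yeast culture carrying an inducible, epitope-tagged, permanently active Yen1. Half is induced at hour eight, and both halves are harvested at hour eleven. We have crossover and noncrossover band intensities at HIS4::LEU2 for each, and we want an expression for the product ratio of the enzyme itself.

Arrested cells keep making breaks, so the control gains B noncrossovers. The induced half gains N from cleavage plus B − D, where D counts background noncrossovers lost, probably because Yen1 cuts their precursors. Subtraction gives N − D. With C enzyme-made crossovers, the apparent ratio is C/(N − D), inflated even when C equals N.

Since D cannot exceed B, eliminating B removes the error. Let junctions accumulate, stop breaks by anchoring away Rec104, and induce once products plateau. The crossover gain divided by the noncrossover gain after induction then equals C/N.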